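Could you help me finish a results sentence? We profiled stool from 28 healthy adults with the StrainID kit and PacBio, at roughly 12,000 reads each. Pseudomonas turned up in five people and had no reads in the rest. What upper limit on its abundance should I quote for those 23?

Quote none yet. Long-amplicon profiling can miss a genus at 10% abundance or more while finding it in other samples, so neither your depth nor your five positives supports a limit.

Retest those extracts by short-read 16S with different primers, known positives and extraction blanks. Detection clearly above the blanks overturns the zero. Otherwise, use that assay's validated detection limit. Meanwhile, write "not detected, which does not establish absence or low abundance".

Experience varies between laboratories, so check your whole workflow with a mock community of relevant strains.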